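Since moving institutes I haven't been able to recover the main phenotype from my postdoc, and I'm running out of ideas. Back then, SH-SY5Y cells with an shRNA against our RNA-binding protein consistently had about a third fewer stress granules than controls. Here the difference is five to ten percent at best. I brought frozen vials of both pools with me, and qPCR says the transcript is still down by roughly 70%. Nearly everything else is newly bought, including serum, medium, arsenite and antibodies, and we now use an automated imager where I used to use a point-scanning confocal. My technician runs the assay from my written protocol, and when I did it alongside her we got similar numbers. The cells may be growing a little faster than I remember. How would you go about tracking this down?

I'd suspect the imaging first, since different resolution and thresholds can shrink a difference in granule counts. In order, I would do the following:

- Image the same samples on a confocal and the imager, scoring blind. If the confocal restores the effect, adjust magnification and spot detection. Reanalyse your old images too.
- Titrate the new arsenite from 50 to 500 µM at 30 and 60 minutes, because saturating stress can hide the phenotype.
- Blot for the protein, since qPCR doesn't guarantee depletion. If it has recovered, thaw early vials and reselect.
- Compare serum lots at matched confluence, given the faster growth, ideally borrowing your old lab's serum and antibody.

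If none restores it, try fresh knockdown with two independent hairpins and a rescue, as the pools may have adapted.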